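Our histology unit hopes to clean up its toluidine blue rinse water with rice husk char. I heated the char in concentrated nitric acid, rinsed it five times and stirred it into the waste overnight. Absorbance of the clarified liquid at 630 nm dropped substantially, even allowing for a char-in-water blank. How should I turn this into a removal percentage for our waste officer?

Give no percentage yet. Even well-rinsed char can leach material after nitric acid treatment, apparently binding dissolved dye and shifting its peak some 35 nm redward. That mimics removal, and your blank subtracts only the leachate's color. Whether rice husk char does this needs checking.

Scan treated waste, untreated waste and the blank at matching pH, then subtract the blank from the treated spectrum. If peak position and shape are preserved, and dye added to leachate reads normally, use 100 × (1 − treated concentration/untreated concentration). Otherwise, report the interference and measure removal by separately validated chromatography.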